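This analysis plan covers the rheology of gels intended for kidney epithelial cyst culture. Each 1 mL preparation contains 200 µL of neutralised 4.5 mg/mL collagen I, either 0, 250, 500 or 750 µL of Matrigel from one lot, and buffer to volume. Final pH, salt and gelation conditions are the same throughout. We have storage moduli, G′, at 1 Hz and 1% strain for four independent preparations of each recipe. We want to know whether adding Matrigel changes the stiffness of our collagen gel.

The recipes will be compared directly with the Matrigel-free control. Such a comparison is hard to interpret when Matrigel replaces part of a dilute collagen solution, because the collagen concentration then falls and the middle blends can be softer than either pure gel. Here Matrigel replaces buffer. Every preparation contains 0.9 mg/mL collagen, so there is no collagen dilution to account for and no reason to assume a dip.

We will plot each preparation's G′ against Matrigel fraction and fit a one-way analysis of variance to log G′, with the independent preparation as the unit. After checking the residuals for unequal spread, we will use Dunnett's test to compare each of the three additions with the control. Effects will be reported as fold changes with 95% confidence intervals.

Tests will be two-sided, since added Matrigel could reinforce the gel or alter fibril assembly. Any difference will be read as the net effect of adding Matrigel at this collagen concentration, for this collagen source and Matrigel lot.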